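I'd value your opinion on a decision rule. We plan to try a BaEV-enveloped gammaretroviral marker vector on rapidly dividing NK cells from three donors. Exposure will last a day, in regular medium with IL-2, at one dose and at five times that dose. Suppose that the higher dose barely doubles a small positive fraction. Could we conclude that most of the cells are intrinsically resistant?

You would be inferring a limit of the cells from a dose curve obtained in just one environment. Diminishing returns describe the whole arrangement, including the liquid through which delivery occurs, and cannot tell you which part is responsible.

Both your doses would be delivered at about 0.8 centipoise (cP). With BaEV lentivirus, NK cells respond weakly to extra vector at that viscosity, yet transduce five to eight times better at 3 cP, perhaps because particles linger at their receptors. Support for the same effect with gammaretroviral vectors is preliminary, but you would risk labelling permissive cells as resistant.

Before concluding anything, repeat both doses in medium thickened with methylcellulose. With lentivirus this has no detectable toxicity, beats commercial enhancers and needs none added. Your envelope suits the method, because its receptors are plentiful on NK cells. Calibrate at 37°C and bracket a final 3 cP closely, as very thick mixtures work less well. Wash at 24 hours and read on day nine, looking for a rise over each donor's unthickened wells.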